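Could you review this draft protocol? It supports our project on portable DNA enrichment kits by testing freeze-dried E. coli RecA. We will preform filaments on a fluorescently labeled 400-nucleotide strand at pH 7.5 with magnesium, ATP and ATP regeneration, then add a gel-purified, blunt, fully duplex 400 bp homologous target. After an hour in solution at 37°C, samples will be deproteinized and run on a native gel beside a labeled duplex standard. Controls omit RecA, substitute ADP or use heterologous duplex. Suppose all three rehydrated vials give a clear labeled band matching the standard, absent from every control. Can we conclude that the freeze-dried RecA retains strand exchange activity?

I need to decide whether the labeled strand could end up in a 400 bp duplex without RecA exchanging strands. The intended reaction is sound: a filament formed with ATP and magnesium can pair with a homologous blunt duplex and displace the identical strand, and 400 bp is well within its reach in an hour.

Could the band be a protein complex or an unfinished joint molecule? Deproteinization removes the former, and a three-stranded intermediate should migrate differently from the duplex standard. A folded form of the labeled strand would not depend on homologous target.

The most plausible false positive is annealing. If free complementary strand were present, the label could pair with it, and RecA can itself accelerate that reaction. But the target is gel-purified and fully duplex, with no overhang to start from. A duplex that long will not melt at 37°C in magnesium, and appreciable free complement should also give some product over an hour without RecA. That control is blank.

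What if the protein preparation supplied the single strands? A contaminating exonuclease could resect the target, and omitting RecA would omit the contaminant too. However, the usual exonucleases do not need ATP, so they would also act in the ADP control, and resection should tend to give heterogeneous products. An ATP-dependent nuclease or helicase could escape that control, but I would need enough of it in purified RecA to expose complementary strands while leaving a clean, full-length product. That is much less plausible than RecA performing its normal reaction. Exchange during deproteinization is similarly unlikely without prior pairing, since the controls undergo the same treatment.

Three positive vials make a chance result unlikely, and the claim is only that activity survives, so I need no fresh-protein comparison. I see little risk of being misled here. I would run the protocol as drafted and conclude from that result that the freeze-dried RecA retains strand exchange activity.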